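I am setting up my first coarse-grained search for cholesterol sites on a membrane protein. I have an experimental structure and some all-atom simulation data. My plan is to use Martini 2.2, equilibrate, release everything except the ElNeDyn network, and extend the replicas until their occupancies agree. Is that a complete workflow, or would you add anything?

ElNeDyn's springs connect backbone beads, whereas much of the surface cholesterol touches is made of side chains. A residue that should lie against the core can therefore tip into the membrane and substantially change binding with no warning from backbone RMSD. Replicas may agree simply because it tips in all of them.

Start by noting the bulky residues, aromatics above all, that line or border possible sites, including those occupied in related structures. Coarse-grain your experimental structure and give each residue an orientation measure x, for example the separation of its farthest bead from a backbone bead in the core.

Run a pilot for a few microseconds and watch for residues that abandon their starting x and linger among the lipids. Consult your all-atom data about each. If it stays inward there and in experimental structures, you have grounds to intervene. A homology model alone would be less convincing. Do nothing to residues that hold their position or are flexible in the all-atom runs.

For the artificial flips, add V = ½k(x − x₀)², taking x₀ from the mapped structure. An internal coordinate leaves the protein free to tilt and diffuse. A first guess for k is RT/σ², with σ the all-atom standard deviation, so 0.05 nm at 310 K gives roughly 1000 kJ/mol/nm². Refine it until the orientation is right, and never to obtain an occupancy you hoped for.

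Now make the crucial change to your plan: restart with those residues correctly placed and keep their restraints on from equilibration to the last production frame. Handle matching residues alike in any proteins you compare.

Finally, recheck x, give occupancies with and without restraints, and make sure faraway sites are nearly unaffected. Binding could move either way.

This recipe is sensible but has not been benchmarked. How widespread the flips are, and whether newer force fields share them, is unsettled, which is why the pilot matters.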